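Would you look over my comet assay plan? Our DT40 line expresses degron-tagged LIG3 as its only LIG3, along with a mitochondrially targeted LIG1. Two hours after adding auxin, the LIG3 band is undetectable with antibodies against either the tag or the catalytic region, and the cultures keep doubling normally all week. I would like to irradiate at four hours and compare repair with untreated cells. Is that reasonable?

Your band is already gone while the cells are healthy, so the blot is a reasonable guide and you can go ahead. Timing becomes difficult after conditional deletion of the LIG3 gene, when the signal can linger after activity has collapsed and cells die before it clears. Those experiments need an extract ligation assay to find the window, although labs differ on that mismatch and you should check it if you ever switch systems. You are destroying the protein directly, and mitochondrial ligation is covered.

Split one culture into auxin and vehicle arms, irradiate on ice at four hours, and return the cells to warm medium, maintaining auxin in the treated arm. Take comet samples immediately and through recovery, with unirradiated controls. Include auxin-treated cells with untagged LIG3 to reveal drug effects. Blot each replicate beside diluted control lysate to establish your detection limit.

Plot the fraction of initial damage remaining against time. Normal repair would be plausible because LIG4 and LIG1 remain available. Describe the cells as depleted, since traces could escape detection.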